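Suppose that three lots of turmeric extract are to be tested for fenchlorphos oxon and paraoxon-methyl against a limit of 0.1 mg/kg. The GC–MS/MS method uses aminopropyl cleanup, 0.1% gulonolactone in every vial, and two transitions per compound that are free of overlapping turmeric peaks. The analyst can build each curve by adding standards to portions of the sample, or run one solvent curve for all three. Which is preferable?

So rich a spice raises fears of false peaks, but the clear transitions dispose of those.

The remaining issue is whether sample and standard are measured in the same surroundings. Substances that give no signal themselves can still diminish the target's response. In sequencing work, an enzyme mix that opens DNA hairpins in clean buffer largely fails in a spent ligation, probably inhibited by leftovers. Turmeric constituents could likewise depress the samples while sparing a solvent curve, making an excessive residue look acceptable.

Standard addition is therefore safer. In herbal extract, these two oxons can show about half their true level instead of the expected enhancement, even when solvent standards share the gulonolactone. An interaction between matrix and protectant is suspected, although other analytes benefit. Whether turmeric does this needs checking, so compare the addition slope with a solvent slope, with and without protectant. Verify the chosen procedure with separate triplicate spikes at 0.1 mg/kg, made before extraction, requiring 70–120% recovery and an RSD of at most 20%.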